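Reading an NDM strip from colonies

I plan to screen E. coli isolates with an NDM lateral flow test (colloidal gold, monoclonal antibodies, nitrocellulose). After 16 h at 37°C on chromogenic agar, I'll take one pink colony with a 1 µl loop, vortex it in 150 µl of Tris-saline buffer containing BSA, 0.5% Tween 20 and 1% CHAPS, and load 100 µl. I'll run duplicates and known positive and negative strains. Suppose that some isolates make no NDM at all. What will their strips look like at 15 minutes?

An NDM strip is a sandwich immunoassay. The detergents release the enzyme from the bacteria, and the extract rehydrates gold particles coated with an anti-NDM antibody. As the liquid moves along the nitrocellulose, a second antibody at the test line captures NDM along with the gold bound to it, concentrating the particles into a red band. The control line captures gold conjugate whether or not NDM is present. BSA and Tween 20 limit nonspecific sticking.

Without NDM, nothing bridges the gold to the test line, so the particles pass over it and continue to the control line and absorbent pad.

Since the colonies are pink and the signal is red, you might wonder whether colony pigment could imitate a band. To do so, it would have to travel up the strip and collect in a narrow line exactly where the capture antibody sits. You are dispersing at most about 1 µl of colony in 150 µl of buffer, a dilution of roughly 150-fold or more. The colored product is also largely insoluble, which is why it stays with the colony on the plate, so most will remain with cell debris in the sample pad. Anything that does migrate has no particular affinity for the anti-NDM antibody. At most, you might see a faint tint where the sample was loaded, which would neither create a line nor hide one.

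At 15 minutes, isolates that make no NDM will show **a single red control line and no test line**, on a white or nearly cleared background. Duplicates should agree and match your negative strain, while the positive strain shows both lines. A strip without a control line is invalid and should be repeated. Isolates that make only another carbapenemase, such as KPC or OXA-48, will also give the single-line result.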